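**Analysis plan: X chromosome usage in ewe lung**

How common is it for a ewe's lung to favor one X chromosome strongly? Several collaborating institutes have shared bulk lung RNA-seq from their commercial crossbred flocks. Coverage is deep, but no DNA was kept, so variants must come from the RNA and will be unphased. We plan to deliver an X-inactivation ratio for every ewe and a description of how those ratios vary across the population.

A quick analysis of the X alone would label any ewe with a globally imbalanced library as skewed, exaggerating both her ratio and the variation among ewes. Such libraries turn up in sheep data. Pooled tissue, contamination and chimerism are candidate explanations, none confirmed. Deep coverage, bias filters and a uniform signal along the chromosome cannot exclude the problem, which makes stages 4 and 5 decisive.

1. We will correct for mapping bias and select the deepest SNP in each gene, requiring ten reads from both alleles individually. Sites must have a cohort-wide mean reference fraction within 0.40–0.60.

2. Using ewes with preliminary ratios of at least 0.70, we will locate megabase windows averaging less than about 0.65 and remove them as pseudoautosomal or escape regions. Both limits will be reduced if skew proves uncommon.

3. We will transform reference fractions by x = max(r, 1 − r). Where ten or more SNPs remain, maximum likelihood will give μ, restricted to 0.5–1, under the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

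4. For every ewe, we will repeat variant calling, SNP filtering and fitting on the two autosomes whose assembly lengths best match the X, changing no threshold. We will check that most estimates occupy the expected range of 0.50–0.60.

5. **A ewe will be removed if either autosome scores 0.60 or above, however convincing her X appears.** Pairwise scatterplots will distinguish imbalance on all three chromosomes, indicating a sample-wide effect, from imbalance on a single autosome, suggesting other allelic effects. Both patterns mean removal.

6. Until she passes, a ewe's value will be labeled "X-linked allelic imbalance." Afterward, it will be read as the approximate fraction of sampled cells sharing an active X and entered in the population summary.

Our report will state that parental origin is unknown, values below 0.60 may reflect balance, and X-specific artifacts can pass this empirical screen. Ewes with almost complete skew will be missed because their heterozygous sites appear homozygous.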